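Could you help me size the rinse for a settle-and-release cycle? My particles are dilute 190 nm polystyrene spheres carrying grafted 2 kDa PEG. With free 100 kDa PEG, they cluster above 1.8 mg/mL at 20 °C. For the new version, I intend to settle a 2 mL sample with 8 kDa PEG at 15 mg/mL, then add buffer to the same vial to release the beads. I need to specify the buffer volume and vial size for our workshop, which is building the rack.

Hold the rack order, because at 15 mg/mL there will probably be nothing to release. Both dimensions depend on the settling dose, which is likely to be at least five or six times higher.

Start by multiplying your long-chain threshold by 40–50, giving 72–90 mg/mL. Do not convert again for chain length, as mass and monomer concentrations have the same ratio. Your figure is close to what overlap scaling predicts, but that scaling falls far short for short PEG on these grafted beads. The expected onset also exceeds the roughly 50 mg/mL overlap concentration, beyond which dilute formulas fail.

Next, dissolve 8 kDa PEG at 300 mg/mL so that equal-volume mixing can reach 150 mg/mL. Set up vials at 0, 40, 60, 80, 100, 125 and 150 mg/mL, keeping the final bead concentration at the value the cycle will use. Hold them near 20 °C.

Score them by sediment, since short chains should produce fast bulk separation without distinctive cluster shapes. Add intermediate doses below the first vial that settles, or extend upward if none does. Choose a working dose comfortably above that boundary.

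Then choose a release concentration well below it and calculate:

Buffer volume = sample volume × (working concentration / release concentration − 1).

For example, taking 2 mL from 120 to 30 mg/mL requires 6 mL of buffer. The total is 8 mL, so a 15 mL vial would leave room for mixing.

Finally, perform that dilution and confirm that the flocs come apart. Depletion should be reversible, and persistent clumps would suggest that something else is holding them together.

The 40–50 factor has little evidence behind it and only locates the search range. Send the workshop dimensions based on the boundary you measure.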